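Tests for bursting, drug sensitivity and stress signalling are meant to identify yeast with weak cell walls. A mutant that retains glycerol can show all three despite a fortified wall, probably because its internal pressure is high. A panel of tests adds little assurance when a single disturbance can mislead every member.

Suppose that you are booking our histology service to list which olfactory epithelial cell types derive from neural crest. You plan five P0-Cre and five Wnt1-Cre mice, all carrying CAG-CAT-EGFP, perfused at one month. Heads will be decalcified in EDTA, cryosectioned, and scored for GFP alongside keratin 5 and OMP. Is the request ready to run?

Your confirmation changes the input but keeps the readout, so any readout failure will be reproduced. Just as the yeast tests all respond to stress, whatever its source, both crosses give dark cells whether ancestry or reporter function is lacking. Your list could come out too short.

CAG-CAT-EGFP can label basal, sustentacular and gland cells with either driver while leaving receptor neurons negative. P0-Cre with ROSA26-lacZ labels some of those neurons. Because results differ between laboratories, we ask you to check in your colony.

Please add ROSA26-lacZ crosses before booking, and supply Cre-negative tissue so that we can set antibody thresholds for both reporters. Include one-month-old germline-recombined controls, plus evidence that each reporter recombines when your drivers act. Wherever control labelling falls well below 100%, list that cell type's negative result as uninformative.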